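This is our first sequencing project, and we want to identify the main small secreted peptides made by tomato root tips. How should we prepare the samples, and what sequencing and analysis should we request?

Request stranded, whole-transcript poly(A) mRNA sequencing with 30 million 150 base read pairs per sample. Small RNA sequencing would miss peptide transcripts.

Prepare four replicates, each pooling about 50 to 100 tips, 3 mm long, from five-day-old seedlings grown on plates. Freeze immediately in liquid nitrogen, extract with a plant RNA kit plus DNase, and aim for 1 µg with RIN above 8.

Ask for Salmon quantification against the current tomato annotation plus newly assembled transcripts, allowing proteins down to 30 amino acids because short genes are often missed. Keep precursors under about 200 residues with a SignalP signal peptide and no further membrane helix, then rank by TPM. Reads concentrated in a 3′ untranslated region can inflate TPM. That may not affect tomato, but request coverage plots for the leaders and rerank by coding sequence depth if it does. Check for RALF, CLE, RGF and PSK families.

This gives you candidates, so freeze spare tips for confirming mature peptides by mass spectrometry.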